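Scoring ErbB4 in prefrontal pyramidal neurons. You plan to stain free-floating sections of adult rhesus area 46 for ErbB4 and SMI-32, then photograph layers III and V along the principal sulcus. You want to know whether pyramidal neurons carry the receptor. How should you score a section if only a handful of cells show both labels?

The usual practice counts every double-labeled cell as pyramidal, but here SMI-32 also stains dendrites of some large multipolar ErbB4-positive cells. These are probably interneurons, although atypical or obliquely cut excitatory neurons remain possible.

Follow each candidate's dendrites through a confocal stack, looking for a pyramidal soma with a dominant apical dendrite. On neighboring sections, pair ErbB4 with an independent principal-cell marker, such as neurogranin. Score sparse overlap as pyramidal only if both checks support it. Enter "multipolar neurons" if neither does, and "unresolved" if they disagree.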